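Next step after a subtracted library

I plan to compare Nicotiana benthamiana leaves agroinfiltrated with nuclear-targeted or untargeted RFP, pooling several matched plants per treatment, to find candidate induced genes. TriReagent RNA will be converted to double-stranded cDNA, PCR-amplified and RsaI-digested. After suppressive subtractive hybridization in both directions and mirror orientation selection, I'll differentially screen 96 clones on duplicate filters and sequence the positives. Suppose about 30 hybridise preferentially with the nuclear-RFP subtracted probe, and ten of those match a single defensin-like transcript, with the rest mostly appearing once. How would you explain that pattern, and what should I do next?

Filter signal reflects a sequence's abundance in the subtracted probe, so it depends on both original expression and amplification. A favoured RsaI fragment or incompletely subtracted transcript could therefore recur without being induced. However, an equally expressed, easily amplified sequence should appear in both subtraction directions and hybridise with both probes. Chance survival in one direction is possible, but mirror orientation selection removes much of that background. Without real induction, scattered or non-differential clones would be more likely than ten preferentially hybridising matches.

Wounding and Agrobacterium can also induce defensins, but both treatments share those stimuli, and pooling reduces the influence of one unusual plant.

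The likeliest explanation is that the defensin-like transcript is truly induced by nuclear-targeted RFP and was efficiently recovered. Its ten clones do not measure fold induction, and the singletons probably mix other induced genes with residual background in an incompletely sampled library. The defensin should be taken forward first, using RT-qPCR or a northern blot on unsubtracted RNA from fresh, individual plants, with both RFP constructs and an empty-vector control. Higher expression with nuclear RFP is expected, after which full-length cloning and promoter analysis would be justified.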